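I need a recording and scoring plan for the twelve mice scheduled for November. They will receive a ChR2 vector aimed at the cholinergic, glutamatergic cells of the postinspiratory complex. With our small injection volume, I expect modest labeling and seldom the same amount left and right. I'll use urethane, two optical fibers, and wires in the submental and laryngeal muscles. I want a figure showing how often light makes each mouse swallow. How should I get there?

My main job is deciding what qualifies as a swallow. With expression like this, light can drive both muscle groups with the laryngeal peak first, in a burst that gets longer as the pulse does. A swallow peaks submentally first and keeps its length. If I accept everything that appears on both wires, my probabilities could be too high.

I'll start each mouse with 0.1 cc of water in the mouth for a reference, knowing that some affected animals won't swallow it. I should compare order and not size, since light-evoked swallows run about a third shorter and can be weaker.

Next I'll set both lasers to 0.75 mW and deliver bilateral pulses at random respiratory phases, 25 apiece at 40, 80, 120, 160 and 200 ms. For each response I'll take lag = laryngeal peak time − submental peak time, then plot duration against pulse length. A positive lag in a burst that outlasts short pulses marks a swallow. A negative lag with rising duration marks the lookalike.

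Afterward I'll count transfected neurons on each side and set those counts beside the response types. Too few recruited cells, or mostly one-sided recruitment, is the probable cause, but the two travel together, and placement and anesthetic depth may differ as well.

To look into that, I'll pick a mouse that swallows to water and to light. I'll interleave bilateral and one-sided pulses of 40 and 200 ms early in the cycle, lowering each in steps until swallows fail. Reversal with one-sided light only would suggest asymmetry. Reversal with dim bilateral light too would suggest insufficient total drive. With no reversal, I'd look to placement or the animal's state.

For the figure, I'll divide verified swallows by pulses delivered and give the reversed, pulse-scaled responses their own panel, labeled ambiguous.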